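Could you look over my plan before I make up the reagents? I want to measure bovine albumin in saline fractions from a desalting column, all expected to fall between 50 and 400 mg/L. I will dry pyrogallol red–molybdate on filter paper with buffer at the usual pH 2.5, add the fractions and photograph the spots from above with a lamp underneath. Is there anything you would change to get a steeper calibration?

Your reagent is pyrogallol red–molybdate, and that settles the pH. With tetrabromophenol blue or bromocresol green, the customary buffer costs sensitivity, and going one unit higher makes the saline albumin calibration on paper two to three times steeper. Your reagent gets no such benefit. At pH 3 its linear range widens without any extra slope, and at pH 4 its response curves.

Your fractions should all be below 500 mg/L, where the usual recipe is suitable. Make the buffer at pH 2.5, run saline standards from 0 to 500 mg/L, and read the fractions against them.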